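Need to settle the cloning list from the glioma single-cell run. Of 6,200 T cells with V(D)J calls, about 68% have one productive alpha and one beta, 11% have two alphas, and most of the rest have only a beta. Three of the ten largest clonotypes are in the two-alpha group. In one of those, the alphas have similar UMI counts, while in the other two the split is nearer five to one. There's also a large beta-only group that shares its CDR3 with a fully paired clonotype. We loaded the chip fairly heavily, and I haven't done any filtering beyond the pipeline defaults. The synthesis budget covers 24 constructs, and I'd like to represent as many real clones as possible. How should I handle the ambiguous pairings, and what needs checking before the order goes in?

Make both pairings for each convincing two-alpha clone, since UMI counts don't reliably identify the functional alpha, even at five to one. If all three hold up, 24 constructs cover 21 clones.

Before ordering:

1. Remove doublets and low-quality cells. Real dual alphas recur together across a clone's cells, whereas an occasional alpha belonging to another abundant clone suggests doublets or ambient RNA.
2. Merge the beta-only group with its paired clonotype if V, J and CDR3 nucleotides match, as alpha dropout is likeliest. Skip unmatched beta-only groups.
3. Rerank, favoring pairings seen in at least three cells.
4. Confirm that every chain is full length and in frame, with its leader, and check the constant regions, 2A frame and cloning sites.

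Keep a few reserves for synthesis failures.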